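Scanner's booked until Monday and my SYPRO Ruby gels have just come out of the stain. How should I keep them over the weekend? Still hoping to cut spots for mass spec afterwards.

They'll be fine until Monday, including for mass spec. Give them the usual 30-minute wash in 10% methanol and 7% acetic acid, then rinse twice for five minutes in ultrapure water.

Store each gel flat at 4°C, well covered with fresh ultrapure water, in a clean, lidded plastic box wrapped in foil. Wear gloves and avoid boxes used for blot blocking, since keratin and milk proteins will show up in your spectra.

On Monday, let them reach room temperature and rinse once before scanning. Cut spots soon afterwards so the gel still matches the image, using a blue-light transilluminator if picking by hand. The plugs will keep at −20°C until digestion.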